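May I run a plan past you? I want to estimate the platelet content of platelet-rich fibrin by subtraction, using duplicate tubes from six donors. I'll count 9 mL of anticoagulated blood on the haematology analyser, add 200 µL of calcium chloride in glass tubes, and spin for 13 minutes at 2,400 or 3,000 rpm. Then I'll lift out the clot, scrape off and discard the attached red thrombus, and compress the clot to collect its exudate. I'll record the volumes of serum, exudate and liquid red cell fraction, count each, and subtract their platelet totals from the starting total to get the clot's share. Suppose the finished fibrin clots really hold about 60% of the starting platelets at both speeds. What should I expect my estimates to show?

The red thrombus you scrape off is what catches my eye. It never gets counted, so your subtraction credits all its platelets to the fibrin clot. Could that be a negligible amount? I doubt it. Platelets concentrate near the boundary with the red cells during spinning, which is just where you scrape, and the thrombus is itself a clot that traps them. Platelets left on the glass or compression surface push the estimate the same way.

Meanwhile, clotting should leave few free platelets in the three liquids. If they total, say, 5–10%, you would calculate 90–95% for a clot that really holds 60%. So I'd expect substantial overestimates at both speeds, probably approaching 100%. Duplicates could agree beautifully because they share the bias, and real differences between speeds could be hidden.

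I'd digest the finished clot and the thrombus separately with tissue plasminogen activator and count the released platelets, checking recovery against the starting total. Subtraction alone only gives you an upper limit.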